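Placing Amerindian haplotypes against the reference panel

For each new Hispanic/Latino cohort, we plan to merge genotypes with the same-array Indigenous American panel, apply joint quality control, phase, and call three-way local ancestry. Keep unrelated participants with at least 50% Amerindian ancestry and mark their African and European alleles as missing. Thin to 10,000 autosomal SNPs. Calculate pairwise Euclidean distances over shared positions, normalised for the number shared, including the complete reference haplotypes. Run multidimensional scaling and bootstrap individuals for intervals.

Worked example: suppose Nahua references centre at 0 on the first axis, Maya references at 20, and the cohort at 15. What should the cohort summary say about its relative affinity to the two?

Let's follow one participant's haplotype. It gets phased, loses its European and African stretches, and then meets a complete reference. Could the gaps themselves push it away? They could if we filled them with averages or summed differences over unequal numbers of sites. Here its surviving alleles are unchanged, and we normalise over shared positions. It typically keeps 5,000 or more SNPs, and two half-masked haplotypes share roughly 2,500. Masking therefore adds scatter, whereas reversing our reading would take a systematic shift of over five units, a quarter of the reference gap.

Could it still carry miscalled European sequence, or meet some in the unmasked references? A little is likely, but a few percent should only nudge it unless this axis largely tracks European admixture. Our local ancestry calls let us check that easily.

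So we report that the cohort's Amerindian component has greater affinity to the Maya than to the Nahua references on the first axis, lying 5 units from one and 15 from the other, and we give the bootstrap interval. This describes participants with at least 50% Amerindian ancestry. It doesn't mean 75% Maya descent, since unsampled related populations could occupy the same position.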